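Recording sounds emitted by the inner ear is supposed to reveal the health of its outer hair cells. In ageing mice, however, emissions can hold steady despite heavy cell loss. The reason is unknown, though the survivors may simply be sufficient.

Growth can likewise flatter a bacterial transporter. Weak variants keep an engineered selection strain alive but often fail with the pathway normally expressed, possibly because the first test requires less transport. Both readouts can look healthy on much reduced capacity.

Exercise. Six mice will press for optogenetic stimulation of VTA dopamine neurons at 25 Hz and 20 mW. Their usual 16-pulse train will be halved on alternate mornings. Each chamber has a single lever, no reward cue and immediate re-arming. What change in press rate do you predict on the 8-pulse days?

Solution. Each reward costs so little that output may level off well below full input. Pulses stand in for hair cells or transport capacity, and pressing for emissions or growth. Rates may therefore barely fall, understating the reinforcement lost.

Immediate re-arming can hold both trains near a ceiling, probably pressing speed. Add a 1 s lockout from train offset, which can lower 8-pulse responding while sparing 16. This may not hold in every lab: 3 s can suppress mice, whereas rats can tolerate 20 s. Pilot 0, 1 and 3 s, along with 5–10 presses per reward, which can separate frequencies in rats. Ease either requirement if both trains approach extinction rates.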